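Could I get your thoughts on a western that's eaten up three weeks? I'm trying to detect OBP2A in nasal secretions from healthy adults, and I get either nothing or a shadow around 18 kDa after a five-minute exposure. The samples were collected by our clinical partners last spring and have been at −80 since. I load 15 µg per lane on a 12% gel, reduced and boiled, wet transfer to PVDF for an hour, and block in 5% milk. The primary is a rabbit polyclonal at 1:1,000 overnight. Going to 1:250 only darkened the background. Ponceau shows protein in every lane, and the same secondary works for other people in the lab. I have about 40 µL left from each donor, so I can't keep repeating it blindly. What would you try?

My best bet is that the samples contain very little OBP2A. It is mainly an olfactory mucus protein, so upright rinses, blown secretions or swabs from low in the nose may carry little even when Ponceau looks fine. Even a sponge placed in the olfactory cleft may collect mostly respiratory mucus. Ask your partners exactly where and how they collected. The next suspects are a weak antibody and loss of this small protein during transfer. The shadow is at about the right size, but that alone does not identify it.

Before using more donor material, run recombinant OBP2A at 50, 10, 2 and 0.4 ng, allowing for any tag when judging size. Use a 15% or gradient gel and 0.2 µm PVDF, transferring in 20% methanol without SDS for about 40 minutes at 100 V, with a second membrane behind the first. Go back to 1:1,000 and use a high-sensitivity substrate. Spot some recombinant protein directly onto a spare strip too.

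If even the spot is blank, replace the antibody with one validated on overexpressed or knockout material. If the spot works but the lanes do not, or the second membrane has signal, look at the transfer. If everything is faint, compare 3% BSA with milk.

Once you can see a few nanograms, pool 2 to 3 µL from several donors and run the pool with and without a recombinant spike, ideally beside a fresh head-down lavage. For that, have a volunteer kneel with their forehead on the floor, instill 1 mL of 37 °C saline into one nostril, and catch the drainage when they stand a minute later. Though dilute, this can be much richer in olfactory secretions per microgram than sponge fluid, probably because saline pools deep in the cleft.

A visible spike with an empty unspiked lane points to low abundance. You could then acetone precipitate a larger pool and load 40 to 50 µg. Check any band against the related tear lipocalin, LCN1, which is plentiful in nasal fluid and runs in almost the same place.

If that fails, I would spend the remainder on targeted mass spectrometry, which needs only a few micrograms and, with suitable peptides, can separate OBP2A from the very similar OBP2B. Otherwise, request new samples. The better method for OBP2A is uncertain, so first compare head-down lavage and cleft sponges from opposite nostrils at equal protein loads. Aliquot what you have at the next thaw.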